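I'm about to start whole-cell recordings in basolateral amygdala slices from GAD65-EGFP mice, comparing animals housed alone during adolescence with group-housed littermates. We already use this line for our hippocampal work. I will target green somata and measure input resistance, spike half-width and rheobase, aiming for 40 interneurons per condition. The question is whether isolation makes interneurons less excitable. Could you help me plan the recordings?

An average over all your green cells would be pulled toward principal neuron values, and an isolation effect could be credited to the wrong cell class. Although this line favors interneurons in hippocampus, about a third of its green cells in the basolateral amygdala appear to be principal neurons.

That estimate rests on limited immunostaining, so first stain sections from several mice for CaMKII alongside interneuron markers. Calculate p, the fraction of examined green cells that are CaMKII-positive. Record at least 40/(1 − p) cells per condition, provisionally 60.

Most importantly, fill every cell with biocytin and classify it. Densely spiny, pyramidal-like dendrites and CaMKII staining indicate a principal neuron. Sparsely spiny dendrites and VGAT-positive boutons indicate an interneuron. Soma size and firing cannot decide, because CCK basket cells are also large and have fairly broad spikes.

Compare housing conditions using confirmed interneurons, and report principal and unresolved cells separately. Then see whether adding the unresolved cells changes your answer. If you find almost no principal neurons, revisit your classification and targeting.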